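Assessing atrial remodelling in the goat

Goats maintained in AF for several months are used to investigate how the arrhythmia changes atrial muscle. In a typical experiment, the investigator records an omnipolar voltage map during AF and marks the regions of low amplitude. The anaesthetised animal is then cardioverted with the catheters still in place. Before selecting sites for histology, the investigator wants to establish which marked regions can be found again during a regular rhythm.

The essential step is to remap while pacing close to the fibrillatory rate, as well as slowly. Muscle that recovers fully between slow beats may conduct poorly and lose amplitude between fast ones. A slow map alone makes such muscle look healthy and its AF reading look spurious.

Acquire the slow bipolar map first, since rapid stimulation can reinduce AF. Repeat it at the fast rate with the same catheter, settings, stimulation site and sampling density, confirming 1:1 capture and watching arterial pressure. Apply one voltage threshold to every map. Regions that stay low during slow pacing are termed fixed, those that return only with fast pacing are functional, and the remainder are unconfirmed. The first two classes count as reproduced. Sample each class separately, because reproducibility does not demonstrate fibrosis.

The human settings are 600 ms, 250 ms and 0.5 mV, but these may not transfer to goats. Check your choice by pairing points within 3 mm: AF voltages should lie closer to the fast values than to the slow ones.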